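Dear Tomas,

A gene editor would naturally assume that destroying a start codon eliminates the protein. Yet some can still be made, probably from a start further downstream. If its faint staining is dismissed as background, a healthy mutant seems to prove that the protein is dispensable.

A pharmacologist might equally expect silence from an adrenaline receptor with an "uncoupling" mutation. Overexpressed, it gives a substantial calcium response, probably because a few surface receptors suffice once their signal is amplified. Both people would be reasoning from a label without measuring what remains. Your project brings them to mind.

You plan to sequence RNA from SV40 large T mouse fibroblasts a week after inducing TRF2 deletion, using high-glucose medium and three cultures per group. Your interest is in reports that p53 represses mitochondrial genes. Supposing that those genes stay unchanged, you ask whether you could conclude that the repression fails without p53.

That conclusion treats an intervention as total, when a partial one may leave enough to do the job. Large T stands where the edit and the receptor mutation stood, with persistent damage providing a strong stimulus. You could end up blaming absent p53 for a negative result obtained while its pathway was running. Unlike those mutants, your p53 is restrained by another protein, so sequencing its gene won't settle this.

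Large T fibroblasts should not be counted as p53-null. Prolonged uncapping induces p53 targets and halts their growth, probably by activating enough p53 to overcome the restraint. Before interpreting mitochondrial genes, test your ranked results for Hallmark p53 enrichment and inspect Cdkn1a, Mdm2 and Gdf15. If these rise, report that mitochondrial genes stayed unchanged despite target induction. Partial dampening remains possible, so confirm that negative result in nonimmortalized fibroblasts.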